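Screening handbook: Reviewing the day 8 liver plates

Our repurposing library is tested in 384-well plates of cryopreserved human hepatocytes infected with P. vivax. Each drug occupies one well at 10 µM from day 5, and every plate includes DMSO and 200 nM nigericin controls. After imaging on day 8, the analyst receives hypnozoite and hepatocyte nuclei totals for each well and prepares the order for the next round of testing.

Order a lower-dose retest for every drug that removes roughly 20% or more of the nuclei, even when its hypnozoite total matches DMSO.

1. Label these wells "unresolved". Hypnozoites leave the count only when cleared, and clearance often stalls in injured hepatocytes. Sorting by inhibition alone would discard selective drugs that were merely overdosed.
2. Add nontoxic drugs exceeding about 75% inhibition to the order. Use 100 × (DMSO − test)/(DMSO − nigericin), which scales the result to the plate's controls.
3. When space is short, try unresolved drugs at 1 and 0.1 µM first, because most will be nonselective. Record how many are recovered, as the yield is unknown.
4. Confirm with twelve duplicate threefold dilutions from 50 µM. Recount nuclei and report the concentration causing 20% loss, since one well is an unreliable toxicity test.
5. Display points with both toxicity and rebound, but leave them out of the fit, because they distort the EC50. A rebound without host damage calls for checks of solubility, dispensing and segmentation.
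6. Require repeatable inhibition with intact nuclei, because toxicity can also produce false hits.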